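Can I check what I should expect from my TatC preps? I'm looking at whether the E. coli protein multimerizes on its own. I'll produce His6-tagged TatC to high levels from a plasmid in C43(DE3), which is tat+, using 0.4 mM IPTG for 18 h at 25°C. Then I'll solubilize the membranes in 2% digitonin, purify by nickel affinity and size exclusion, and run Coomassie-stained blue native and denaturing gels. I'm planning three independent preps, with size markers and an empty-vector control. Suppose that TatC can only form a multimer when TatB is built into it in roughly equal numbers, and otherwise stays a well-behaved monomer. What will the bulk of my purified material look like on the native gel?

My first thought is that C43(DE3) brings its own TatB, so I need to compare that supply with the TatC being made. Chromosomal expression gives roughly hundreds of TatB molecules per cell, perhaps a thousand or so. Successful overproduction should give roughly tens of thousands of TatC molecules or more. At one TatB per TatC, the host could support multimer formation by only a few percent of the tagged protein, and some of that TatB will already be occupied by host TatC.

Could host TatA and TatB act repeatedly over the 18 hours, assembling TatC and then moving on? That would matter if they were catalysts, but under your supposition TatB has to remain in the multimer. Each molecule is used up once incorporated, and TatA cannot substitute for it. The long induction doesn't remove the shortage, because TatB continues to be made at its native level. For multimers to dominate, TatC expression would have to fall to within about twofold of the available TatB, which would be a failed overproduction.

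I also wonder whether purification could enrich the rare complexes. Multiple tags may help them bind nickel, but monomeric tagged TatC should bind well too, so I wouldn't expect the tens-fold enrichment needed. I would keep the main TatC peak from size exclusion, since collecting only early fractions could select that minority.

So I expect the bulk to run as one fast-migrating monomer band. TatC is about 30 kDa, but bound digitonin, lipid and dye should raise its apparent size, roughly into the 50 to 150 kDa range. There may be a faint band at several hundred kDa containing host TatB, possibly below Coomassie detection. The denaturing gel should show mostly TatC with little or no TatB. A dominant, discrete multimer without comparable TatB would argue against your supposition.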